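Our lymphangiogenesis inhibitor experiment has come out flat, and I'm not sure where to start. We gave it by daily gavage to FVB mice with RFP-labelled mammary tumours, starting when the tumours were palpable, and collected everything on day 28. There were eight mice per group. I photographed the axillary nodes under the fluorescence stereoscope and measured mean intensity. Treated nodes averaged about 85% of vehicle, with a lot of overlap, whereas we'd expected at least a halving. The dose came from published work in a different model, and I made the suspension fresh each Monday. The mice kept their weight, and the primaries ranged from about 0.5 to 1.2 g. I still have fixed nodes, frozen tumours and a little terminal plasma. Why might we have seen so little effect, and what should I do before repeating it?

I'd suspect the measurement first, because this experiment could have missed a real halving. In immunocompetent mice, follicular dendritic cells can retain red protein drained from the primary, so nodes may glow in both groups regardless of metastasis, pulling the ratio towards one. How much this contributes with your RFP needs checking. Mean stereoscope intensity also favours surface signal and varies with node size, autofluorescence and macrophage uptake. With eight mice per group and primaries varying over twofold, 85% is inconclusive.

Calculate the confidence interval and plot signal against primary weight, then section the nodes throughout and measure cytokeratin-positive tumour volume blind, sampling every 100 µm and checking the stain on a primary. Stain adjacent sections for CD21/35 and IgD, and exclude lacy red signal following the CD21/35 networks in follicles. These cells are CD45-negative, so excluding leukocytes won't remove them.

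Next comes inadequate exposure. The published dose may not transfer, and a week-old suspension can settle or degrade. Stable weight shows only tolerability. Have the plasma assayed by LC-MS, interpreting it against time since the last dose, and compare fresh with seven-day-old suspension. If levels are low, prepare it daily, mix between mice and revisit the dose or frequency.

Third, treatment may have started too late or been aimed at a route this tumour doesn't need. Cells can reach nodes early or through existing lymphatics, and blocking new vessels won't necessarily shrink established deposits. By day 28, outgrowth may also have hidden a difference in seeding.

The quickest way to separate these is to stain the frozen tumours for LYVE-1 and podoplanin, counting vessels at the margin if it was preserved. Use both, since macrophages can express the first and fibroblasts or tumour cells the second. Fewer lymphatics and less nodal tumour would mean the photographs misled you. Fewer lymphatics with unchanged burden points to timing or existing vessels. Unchanged lymphatics suggests poor exposure or target inhibition, unless vehicle tumours show little lymphangiogenesis either, in which case I'd change models.

Before a full repeat, run three or four mice per group at two doses, starting at implantation, with peak and trough plasma and lymphatic density as readouts. A VEGFR-3 blocking antibody is a useful positive control. Collect a few untreated nodes when tumours first become palpable to see whether seeding has already happened, and size the repeat from your histology variance. Collect it at matched primary sizes, since a fixed day confounds spread with growth.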